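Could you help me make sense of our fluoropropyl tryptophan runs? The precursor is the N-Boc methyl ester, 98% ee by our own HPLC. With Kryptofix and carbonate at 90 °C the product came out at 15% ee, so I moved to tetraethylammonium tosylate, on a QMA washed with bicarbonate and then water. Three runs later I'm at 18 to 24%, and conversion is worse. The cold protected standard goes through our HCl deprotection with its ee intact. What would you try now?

I'd change the precursor. An N-Boc methyl ester readily loses its alpha proton during hot fluorination, and tosylate elution barely helps. Use the N-trityl tert-butyl ester, whose bulk probably shields that proton. N-Boc tert-butyl should help but may still partly racemize. This comes from tyrosine analogs, so check your precursor and product ee.

Your eluate is probably still basic too, because tosylate displaces bound bicarbonate from the QMA. Meanwhile:

1. Skip the bicarbonate, which can increase basicity, and rinse a 46 mg carbonate QMA with just 2 mL of water. Alternatively, try 10 mL of 0.5 M sodium tosylate, then 10 mL of water.
2. Compare blank aqueous eluates by pH, then dry them, heat with cold protected standard under labeling conditions, and measure ee.
3. Try 70 to 80 °C for 5 minutes, checking ee before deprotection.

Conversion may fall further without base, so check elution recovery, dry thoroughly, and try tert-amyl alcohol with a little acetonitrile. If you must keep this precursor, return to Kryptofix and isolate the L isomer by chiral HPLC, sacrificing about 40% of the product.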